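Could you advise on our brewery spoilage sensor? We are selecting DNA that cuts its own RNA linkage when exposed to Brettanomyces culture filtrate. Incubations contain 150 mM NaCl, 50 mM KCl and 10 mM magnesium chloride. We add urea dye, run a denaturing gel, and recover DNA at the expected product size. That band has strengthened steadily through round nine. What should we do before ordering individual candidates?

The natural first move is to omit the metal ions and see whether the band disappears. Unfortunately, it could disappear without ever having been a product. Cations carried into the dye let some guanine-rich strands stay compact in urea and run ahead uncut. Your excision would enrich these too, so the strengthening band proves little.

Start by eluting that band. Heat it without salt and rerun it straight away alongside full-length and product markers. Cut DNA stays short, whereas folded DNA moves back up. Also make the pool with an all-DNA primer and process it your old way. A fast band without the ribonucleotide cannot come from RNA cleavage. There is too little evidence to predict your odds, so let these checks decide.

If intact strands dominate, restart from an early round. Either way, stop future incubations with twofold EDTA over all divalent metals, counting the filtrate's. Precipitate with ethanol, rinse with 70% ethanol, and redissolve in 7 M urea plus EDTA without added salt. Give samples five minutes at 90 °C and load directly from the block.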